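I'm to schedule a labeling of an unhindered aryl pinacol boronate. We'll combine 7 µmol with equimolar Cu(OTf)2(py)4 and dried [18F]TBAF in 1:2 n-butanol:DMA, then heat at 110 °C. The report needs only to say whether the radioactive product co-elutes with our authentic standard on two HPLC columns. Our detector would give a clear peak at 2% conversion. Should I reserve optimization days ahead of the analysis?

The metal will meet both partners at once, which can depress yield when one pairing ought to come first. That may well happen here. Five minutes of stirring copper with fluoride at room temperature, before the boronate, can about double conversion at this loading, probably because a copper–fluoride complex forms. If I were estimating precursor needs, leaving it out could mislead me.

But I'm being asked where a peak elutes. Halving the amount of tracer won't shift it relative to a co-injected standard, and the conversion I expect even then is far above what the detector needs.

I won't reserve optimization days. I'll book one labeling session, combine the reagents as written, and run both co-injections that afternoon.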